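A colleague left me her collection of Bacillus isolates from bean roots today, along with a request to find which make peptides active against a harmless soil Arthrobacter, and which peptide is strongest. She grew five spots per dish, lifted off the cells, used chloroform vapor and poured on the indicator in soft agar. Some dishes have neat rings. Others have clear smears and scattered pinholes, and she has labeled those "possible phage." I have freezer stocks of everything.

Before chasing phage, I should think about what the pour does. An inhibitor that soaks readily into agar should make those neat rings. One that lingers on the surface may ride along with the soft agar and leave smears and pinholes a long way off. Keeping only the tidy dishes could lose real producers, and matching pinholes to their closest spots could select the wrong ones. Here is my plan.

1. On new dishes I will draw around each spot before lifting the cells. I will pour in a consistent way with little swirling, marking the entry point and direction.

2. On both old and new dishes I will search the lawn from edge to edge, keeping separate records of clearing on footprints, smears joined to them and freestanding patches. A positive will not need a ring or a minimum width.

3. I will track smears toward their likely origins. An isolate lying under a passing smear or patch gets a question mark, and freestanding pinholes get no owner yet.

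4. Most importantly, every candidate gets a dish to itself, with a Bacillus-free dish run in parallel. An ambiguous dish means retesting all five of its isolates. I know of no spacing that makes sharing safe. I need the inhibition to reappear, but not the same pattern.

5. I will pour duplicates from another edge. The transport idea rests on sparse observations in Bacteroides, so it needs checking here. Smears that follow the current would back it, while similar gaps without Bacillus would implicate my overlays. If there is a tractable candidate gene, deleting it should reduce inhibition and restoring it should bring inhibition back. Shape cannot tell me that I have a peptide.

6. I will score smears only as present or absent. For strength, I will put about 5 µl of each serial peptide dilution on a hardened overlay, or titrate in broth, and compare endpoints. A solvent control goes alongside, since even slight acidity can inhibit.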